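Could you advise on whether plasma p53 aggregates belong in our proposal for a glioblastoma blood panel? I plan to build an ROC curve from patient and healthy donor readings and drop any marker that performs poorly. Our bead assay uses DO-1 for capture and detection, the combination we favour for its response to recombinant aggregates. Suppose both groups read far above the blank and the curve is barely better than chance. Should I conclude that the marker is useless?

Remeasure the plasma with DO-1 capture and biotinylated PAb240 detection before judging the marker. With conformation-insensitive DO-1 in both positions, healthy donors can read nearly as high as patients, so your ROC curve could be describing a poor antibody pair. Native oligomers or anti-mouse antibodies might supply that background. A strong recombinant response offers no reassurance, because purified protein cannot show what plasma contributes.

PAb240 needs an epitope that unfolding exposes, and it gives much better discrimination despite about sixfold less patient signal. I would proceed as follows.

1. Assay fresh aliquots from both groups, using 20 µL plasma, 80 µL diluent, 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase.
2. Rebuild the curve from those readings. Leave in the occasional high donor, since such donors are part of the test's real performance.
3. Limit the claim in your proposal. The signal also rises in IDH-mutant gliomas and in lung or breast cancer with brain metastases, so it is not specific to glioblastoma.

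Keep the marker for now, and let the DO-1/PAb240 curve decide its place.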